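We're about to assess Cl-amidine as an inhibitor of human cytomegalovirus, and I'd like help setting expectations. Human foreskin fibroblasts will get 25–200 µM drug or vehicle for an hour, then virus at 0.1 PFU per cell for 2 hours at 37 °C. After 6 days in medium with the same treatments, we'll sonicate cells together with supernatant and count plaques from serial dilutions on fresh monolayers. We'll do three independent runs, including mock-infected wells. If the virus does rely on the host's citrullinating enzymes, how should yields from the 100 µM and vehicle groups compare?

Cl-amidine irreversibly inactivates the peptidylarginine deiminases that carry out citrullination. Its potency in cells is modest, but 100 µM is within the usual working range, and you are supplying it before and after infection. At 0.1 PFU per cell, only about a tenth of the cells are infected initially. Six days allows a full replication cycle and substantial secondary spread, so a block should affect both initial production and amplification. Sonicating cells with their supernatant captures total infectious yield, including virus that was never released.

One possible distortion is drug carried into the plaque assay. Even a tenfold dilution leaves at most 10 µM, and the hundredfold or greater dilutions used for most counts leave 1 µM or less. That is unlikely to suppress plaques appreciably, and would matter mainly if you had to plate nearly undiluted lysate.

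The other is that six days of treatment could harm the fibroblasts and lower yield nonspecifically. Explaining a tenfold or greater drop this way would take substantial damage, which is not what I would expect at 100 µM in these fairly tolerant cells. A viability reading on drug-treated, mock-infected wells at day six would document that, particularly for the 200 µM dose.

If the virus relies on these enzymes, the 100 µM group should yield markedly less infectious virus than vehicle, as part of a dose-dependent decline. My rough expectation is at least tenfold less, and possibly several logs if the dependence is strong, although the exact size cannot be predicted from the design. Mock wells should give no plaques, and treated samples without plaques should be reported as below the detection limit. That outcome would support a requirement for citrullination, with enzyme knockdown or an unrelated inhibitor being the next step to confirm the target.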